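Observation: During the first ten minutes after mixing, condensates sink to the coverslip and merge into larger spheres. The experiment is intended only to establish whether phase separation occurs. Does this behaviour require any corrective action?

No corrective action is required. Condensates are usually denser than the surrounding solution, so they sink, and merging into larger spheres is what liquid droplets do. Both observations support phase separation.

Record a short video of a fusion event, and image at a consistent time after mixing, such as ten minutes, because droplet size and number change as they settle. A matching sample without protein will confirm that the droplets depend on your protein.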